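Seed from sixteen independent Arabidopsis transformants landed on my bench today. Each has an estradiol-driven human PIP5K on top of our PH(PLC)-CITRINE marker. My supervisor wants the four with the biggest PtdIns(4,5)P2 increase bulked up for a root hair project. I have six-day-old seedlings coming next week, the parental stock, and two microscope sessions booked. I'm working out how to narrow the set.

Measure the lipids in all sixteen before dropping any: that comes first. CITRINE may stay cytosolic in these roots despite an enormous increase, so picking by recruitment could cost me the best lines. I'll run triplicate ³²P labeling and thin-layer chromatography, with and without estradiol, parent included. Among lines with normal uninduced levels, I'll take those whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio most clearly outstrip the parent's response. Later microscope time goes to watching a differently colored PtdIns4P sensor leave the plasma membrane, as corroboration only.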